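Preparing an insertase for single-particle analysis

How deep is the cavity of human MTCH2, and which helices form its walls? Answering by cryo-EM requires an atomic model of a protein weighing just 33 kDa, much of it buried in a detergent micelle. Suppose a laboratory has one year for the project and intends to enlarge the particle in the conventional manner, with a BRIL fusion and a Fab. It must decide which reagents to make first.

The decisive step is to give MTCH2 a nanobody-binding loop from its relative UCP1. With that nanobody enlarged, the chimera yields maps of about 3–4 Å, sufficient for building. A carefully designed BRIL fusion, by contrast, resolves BRIL and leaves MTCH2 too indistinct to model. A firmer attachment is the likely reason for the difference.

UCP1 residues 198–218 take the place of MTCH2 residues 203–222, accompanied by L199V, A200Y and T226A. Nanobody pMb65 is adapted to the anti-nanobody Fab NabFab by deleting three N-terminal residues and introducing V5R, A17P, P27A, K89E, Q123K and Q126P.

The chimera is solubilized in 2% undecyl maltoside and purified in 0.07%. Chimera, pMb65, NabFab and an anti-Fab nanobody are then held overnight at 4°C in molar proportions of 1:1.5:2:2.5, separated by size exclusion and frozen at 3.4–5.9 mg/ml. Processing concludes with global CTF refinement, reference-based motion correction, nonuniform refinement and target-masked local refinement.

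The laboratory should therefore begin its year by making this chimera and its three binders.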